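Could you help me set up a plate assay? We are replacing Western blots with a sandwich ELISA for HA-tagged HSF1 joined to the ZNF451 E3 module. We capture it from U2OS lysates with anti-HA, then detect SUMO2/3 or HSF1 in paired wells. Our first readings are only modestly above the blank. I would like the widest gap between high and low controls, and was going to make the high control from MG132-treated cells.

Make your high control from untreated cells. Proteasome blockade can suppress module-driven modification, most likely by using up available SUMO2/3, and that loss occurs before any lysate reaches your plate. Make the low control by disabling both SUMO-interacting motifs, because disabling just one can leave activity that narrows your window.

Findings differ among labs, and the effect is not established for HSF1. On your first plate, include lysates prepared with and without MG132, subtract blanks, and divide SUMO2/3 readings by HSF1 readings. Use the inhibitor only if it reliably raises that value.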